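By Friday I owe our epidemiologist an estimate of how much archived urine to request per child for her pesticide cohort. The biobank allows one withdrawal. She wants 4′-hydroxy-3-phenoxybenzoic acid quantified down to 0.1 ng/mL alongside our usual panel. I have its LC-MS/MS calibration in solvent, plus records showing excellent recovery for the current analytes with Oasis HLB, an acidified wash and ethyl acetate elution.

The volume depends on how much signal survives preparation, and I cannot borrow that number from the other analytes. Under these conditions HLB can lose about nine tenths of this phenolic acid while its neighbors recover fully. That could leave many children below the quantitation limit, with no second withdrawal. The estimate rests on limited evidence, so I need my own.

Using spare pooled urine, I will run the whole panel on HLB and Bond Elut Plexa, with blanks and triplicates spiked before and after extraction. Labeled analogs will stand in for anything already present. Dividing the before area by the after area gives fractional recovery. Plexa may rescue the new metabolite but lose polar neutrals, so I will inspect every compound before choosing.

Next I need the matrix factor, the after area divided by a solvent standard's area, in dilute and concentrated urines. My estimated limit is the solvent limit / (concentration factor × recovery × matrix factor). Extracting more urine can worsen suppression, so I will fix recovery first, confirm precision at 0.1 ng/mL with the proposed volume, and then send the request.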